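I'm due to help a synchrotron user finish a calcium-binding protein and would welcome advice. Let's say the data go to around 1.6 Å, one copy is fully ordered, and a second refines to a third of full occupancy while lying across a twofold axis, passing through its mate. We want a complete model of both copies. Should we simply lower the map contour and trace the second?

Lowering the contour brings up both the weak chain and its mate, still superimposed. Check first for twinning, wrong symmetry and missed superlattice reflections. If you find one, deal with that. Otherwise, build in a temporary tripled cell.

Choose an axis giving clash-free packing, and keep the space group only if its operators remain valid. For a, add ordered copies one and two original translations along, and place the weak chain once, with everything fully occupied. Reindex to (3h, k, l), then extend the free-R flags to all unmeasured reflections without changing existing ones. REFMAC5 fills those reflections from the model, pulling the densities apart.

That supplies no new measurements, so scrutinize rotamers and geometry as you rebuild, regenerate the copies and refine with noncrystallographic symmetry restraints. Assign difference peaks by chemistry and contacts, since they follow the old repeat.

Afterwards, collapse, remove duplicates, give the weak chain and its solvent 0.33 occupancy, and refine against the original data. If R-free or difference density exposes errors, revisit those regions. If both are satisfactory, deposit this true-cell model.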